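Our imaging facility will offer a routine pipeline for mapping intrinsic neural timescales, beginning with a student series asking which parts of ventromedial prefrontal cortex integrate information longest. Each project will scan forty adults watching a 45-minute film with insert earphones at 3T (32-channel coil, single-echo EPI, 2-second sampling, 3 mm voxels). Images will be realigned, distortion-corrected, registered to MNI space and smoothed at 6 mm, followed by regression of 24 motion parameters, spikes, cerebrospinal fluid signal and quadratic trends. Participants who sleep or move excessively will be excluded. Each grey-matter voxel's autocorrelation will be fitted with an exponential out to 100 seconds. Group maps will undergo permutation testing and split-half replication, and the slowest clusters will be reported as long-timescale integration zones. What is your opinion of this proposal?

Consider what the water protons in one ventromedial prefrontal voxel experience during the film. They sit just above air-filled sinuses, in a steep magnetic field gradient, and lose much of their signal before the echo is collected. Over 45 minutes, the head settles into the padding, breathing changes and the scanner warms. Each alters the local field, and here a small alteration can change intensity substantially without any change in neural activity.

Our exponential fit accepts all of that as memory. Slow field changes lengthen the apparent timescale, while thermal noise in weak voxels can shorten it. Both effects vary with distance from the sinuses, so we could obtain an orderly gradient across precisely the region the students want to compare.

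Does preprocessing rescue us? Distortion correction puts signal back in place but cannot restore what dephased. Motion, cerebrospinal fluid and quadratic regressors remove some contamination, but can leave local, irregular fluctuations lasting tens of seconds. Smoothing then spreads them. Because everyone has sinuses in about the same place, the pattern could pass both permutation testing and split-half replication.

Other concerns weigh less. We have about 1,350 volumes, reasonable for timescales of several seconds, and two-second sampling suits the sluggish blood response. Sleep and gross movement are already handled. The film contributes its own slow structure, so these are timescales during viewing, but that is a sensible setting for asking about integration.

I am fairly confident that the pipeline risks labelling susceptibility artefacts as integration zones, though real differences may exist underneath. I would make two changes before offering it. First, we should acquire multi-echo data with a short first echo, recovering signal and helping separate oxygenation-like fluctuations from other drift. Second, since field changes can partly survive that separation, we should report a cluster only if it has adequate signal and remains slow after accounting for local dropout, noise and field gradient. Regions failing that test would be marked as unresolved.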